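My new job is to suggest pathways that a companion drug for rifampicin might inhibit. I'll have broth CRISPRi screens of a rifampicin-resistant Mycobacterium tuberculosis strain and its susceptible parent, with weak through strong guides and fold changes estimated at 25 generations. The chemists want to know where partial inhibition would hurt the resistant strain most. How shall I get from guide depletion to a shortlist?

Area between the fitness curves won't be enough. Some genes are very vulnerable in the parent, even more vulnerable in the mutant, and flat across guide strengths. Area can pass over them, and I'd want the chemists to see them.

So I'll keep them and fit every gene in each strain to f(s) = B/(1 + exp(−H(s − M))), a Bayesian curve of log2 fold change with plateau B, steepness H and midpoint M, for strengths from 0 to 1. I must allow negative M so that curves can start out depleted. Besides area, I'll take f_resistant(0) − f_parent(0), where negative means a greater predicted cost to the resistant strain. Either 95% posterior interval clearing zero earns a call.

Is that sure to work? I can rely on the intercept to ask about the weak end specifically, and in this kind of screen it calls genes that area doesn't. I can't rely on each being real, since many could be shaky intercepts. For those calls, I'll check whether several raw weak guides show bigger strain gaps than equally depleted guides in uncalled genes.

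I'll build the pathway shortlist from both sets of candidates, marking how each was found.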